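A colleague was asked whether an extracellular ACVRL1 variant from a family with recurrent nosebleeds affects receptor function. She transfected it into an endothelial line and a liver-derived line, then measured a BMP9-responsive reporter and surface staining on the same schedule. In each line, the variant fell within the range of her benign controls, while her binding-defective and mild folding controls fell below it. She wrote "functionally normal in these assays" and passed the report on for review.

A transfected receptor's behaviour depends partly on the cell that makes it. This becomes a concern when a normal call rests on a protein-production line such as HEK293 EBNA, where a defective variant can signal and reach the surface like wild type. Unusually effective folding may be responsible, although that is untested and the frequency of masking is unknown.

Her measurements came from endothelial cells, which suit a vascular disorder, and from an unrelated liver-derived line. Neither is a production host, so that concern does not apply. Both also detected the mild folding control, which shows that they can reveal more than a loss of binding.

The review can therefore proceed as usual. Confirm that the reporter was corrected for transfection efficiency and that wild type gave a clear, unsaturated signal. Check that activity was calculated within each line as (variant − empty vector)/(wild type − empty vector). With that arithmetic in order, approve the report as written. Her reading is right, and no additional cell line is needed.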